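In head-free recordings from the SMI RED250 eye tracker with BeGaze software, many trials with long stretches of missing pupil data pass screening on the tracking ratio, the reported percentage of successful tracking. A trial with a near-perfect ratio can lack about a third of one eye's signal, although the typical shortfall isn't established. Multiplying the ratio by trial duration therefore overstates pupil recording time in these trials, and a strict cutoff does not guarantee good coverage.

The long gaps are labeled as blinks, which the ratio does not count as lost. The likely explanation for these labels is that the blink detector has no maximum duration, so lost signal passes as a long blink. Whatever the cause, measure coverage directly in the eye you will analyze.

Check every trial you plan to keep, and its baseline, because a few good trials cannot vouch for the rest. Export raw timestamps, pupil diameters and event labels. Before interpolating or smoothing, count samples with a positive diameter and no blink label. Divide by the expected count, which is duration times sampling rate, to get coverage. Also find the longest blink. Ordinary blinks last a few hundred milliseconds.

If coverage and the ratio differ only by ordinary blinking, as in well-tracked trials, keep the usual ratio screen and blink removal. If you find large shortfalls or multi-second blinks, add exclusion rules. These settings are workable, though not known to be better than others:

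1. After an 80% ratio screen, exclude trials with a blink over 5,000 ms. Check coverage too, because shorter gaps accumulate.
2. For a two-second baseline at 250 Hz, require at least 200 valid samples and no blink over 500 ms.
3. Remove zero-diameter and blink-labeled samples, plus 100 ms on each side of blinks.

Report the remaining usable seconds and the exclusions under each rule. Plan for attrition, since the blink and baseline rules together can remove over a third of trials that pass the ratio screen.

Whether the mismatch occurs with other trackers, other software versions or a chin rest isn't established, so run the same check there. Do so for dwell times and fixation counts too, because the affected eye's gaze is also missing during these gaps. Outcomes that do not use the eye signal need no blink-based exclusions.

If your software computes its percentage from the analyzed eye's raw samples and counts blinks and zeros as missing, use it as coverage. Otherwise, check the raw samples first.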